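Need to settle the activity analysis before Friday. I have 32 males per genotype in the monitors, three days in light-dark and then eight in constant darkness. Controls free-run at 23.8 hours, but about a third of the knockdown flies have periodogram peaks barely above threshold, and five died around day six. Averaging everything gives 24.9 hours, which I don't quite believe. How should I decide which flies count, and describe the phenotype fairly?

Report rhythmicity and period separately, and calculate period only from rhythmic flies. I wouldn't trust 24.9 hours yet, because marginal peaks give unreliable periods.

Apply the same rules to every genotype:

1. Exclude flies that died before the analysis window ended, confirming deaths on the actograms. Report deaths by genotype.
2. Analyse days 2 to 8 of darkness, skipping the transition day. A chi-square periodogram with 30-minute bins and an 18 to 30 hour range is reasonable.
3. Fix a cutoff before comparing again. Use your lab's established one, or the common choice of power at least 10 above the significance line. Check the actograms blind to genotype.
4. Report the percentage of survivors that are rhythmic (Fisher's exact test) and rhythm strength for all survivors, since weak rhythms may be the phenotype.
5. Plot individual periods for rhythmic flies, comparing against both parental controls if you have them.

If the strongly rhythmic knockdowns still run near 25 hours, the lengthening is convincing. If they sit near 23.8, the phenotype is weakened rhythmicity. Check that this conclusion survives a stricter and a looser cutoff.

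You could write: "Of N surviving knockdown flies, X% were rhythmic versus Y% of controls, and rhythmic flies had a period of Z ± SEM hours versus 23.8." Show representative strong and weak actograms alongside.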